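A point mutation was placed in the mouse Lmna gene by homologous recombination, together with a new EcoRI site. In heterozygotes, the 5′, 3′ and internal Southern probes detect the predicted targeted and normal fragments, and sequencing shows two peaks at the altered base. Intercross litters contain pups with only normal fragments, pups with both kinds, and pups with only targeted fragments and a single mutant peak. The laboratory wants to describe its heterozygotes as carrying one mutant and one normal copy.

A Southern lane or sequencing trace adds together the contributions of two chromosomes. Call a normal copy N and a mutant copy M. The untargeted chromosome contributes N, and a clean replacement contributes M. If targeting instead creates a tandem duplication reaching beyond the diagnostic restriction sites, that chromosome can contribute M + N, with every fragment the expected size.

A heterozygote is therefore M + N after replacement and M + 2N after duplication. Both sums give the same band positions and a mixed peak, so heterozygotes alone would require a dosage measurement.

Now add two targeted chromosomes. Replacement gives 2M, with no normal signal. Duplication gives 2M + 2N, so every pup in an intercross would show normal sequence, whatever its genotype.

These litters include pups with only targeted fragments and only the mutant base. The targeted chromosome therefore contributes no N, and a retained normal copy is excluded. Read the blots in the usual way and describe the heterozygotes as having one mutant and one normal copy.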